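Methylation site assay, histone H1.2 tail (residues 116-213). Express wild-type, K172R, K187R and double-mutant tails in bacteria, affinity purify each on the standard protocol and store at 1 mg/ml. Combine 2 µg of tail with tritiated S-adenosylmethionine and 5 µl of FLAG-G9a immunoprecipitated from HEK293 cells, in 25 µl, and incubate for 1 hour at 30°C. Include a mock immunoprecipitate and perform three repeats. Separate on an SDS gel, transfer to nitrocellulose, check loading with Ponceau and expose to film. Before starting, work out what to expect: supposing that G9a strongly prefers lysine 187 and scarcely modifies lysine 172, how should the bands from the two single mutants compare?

Let's imagine we assigned the site wrongly even though the mock was blank and the Ponceau bands matched. What could those controls miss? One candidate is an inhibitor in the K187R preparation, such as excess salt or nucleic acid carried along by this very basic tail. It would dim the film without changing the protein stain.

How much would it take? We add 2 µl of tail to 25 µl, so anything in the stock is diluted 12.5-fold. To mimic loss of the main site, it would still have to suppress most of the activity, and do so in K187R and the double mutant while sparing wild-type and K172R. All four are purified the same way, and swapping lysine for arginine preserves the charge, so we have little reason to expect different contaminants. Repeats from the same stocks wouldn't exclude it, but it is unlikely.

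We might also ask whether arginine creates a new target, since G9a favours a lysine immediately after an arginine. That would need a lysine directly following the substitution, whereas these sites lie in lysine-serine motifs. The tail does have many other lysines, which may give some residual labelling, but that would mask the difference only if they rivalled K187 as substrates.

So we expect K172R to give a strong band, close to wild-type, because it retains the preferred lysine 187. K187R should give a much weaker band, close to the double mutant, because it has lost that site and lysine 172 contributes little. The mock should be essentially blank. We can run the assay as planned, comparing the bands on an exposure that doesn't saturate the film.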